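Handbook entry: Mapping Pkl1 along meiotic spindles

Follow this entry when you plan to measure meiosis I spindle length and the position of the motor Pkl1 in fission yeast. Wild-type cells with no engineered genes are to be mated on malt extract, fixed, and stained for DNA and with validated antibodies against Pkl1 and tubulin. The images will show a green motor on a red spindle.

These images arise when fluorescent antibodies bind native proteins in cells that are already fixed. A Pkl1-3×GFP fusion in living fission yeast prolongs meiosis I metaphase and shortens its spindle, but these spindles form with unmodified motors. Measure as usual.

1. Choose zygotes with a single spindle, because meiosis II has two.
2. Group them by whether the DNA has separated, because spindles lengthen in anaphase.
3. Measure between the poles in three dimensions, because projection shortens tilted spindles.
4. Report Pkl1 position as a fraction of that length, so that cells can be compared.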